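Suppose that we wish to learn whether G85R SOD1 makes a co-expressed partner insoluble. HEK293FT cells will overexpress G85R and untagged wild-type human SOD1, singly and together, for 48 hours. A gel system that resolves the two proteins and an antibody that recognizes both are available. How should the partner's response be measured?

Confusing the two proteins is no danger, because the gel separates them. As in any test of induced change, the real question is whether the target would change anyway, creating a false positive. The engineered monomer F50E/G51E does. Despite a nearly native purified fold and soluble-looking fluorescent fusions, it pellets alone like the disease mutant A4V under these conditions.

Whether that stems from lost dimerization or from the substitutions themselves, this partner has neither. Untagged wild type barely pellets, so ordinary detergent fractionation is suitable. Extract the cells, centrifuge, and blot both fractions. Divide the wild-type pellet signal by its supernatant signal, and read an increase on co-expression as insolubility promoted by G85R.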